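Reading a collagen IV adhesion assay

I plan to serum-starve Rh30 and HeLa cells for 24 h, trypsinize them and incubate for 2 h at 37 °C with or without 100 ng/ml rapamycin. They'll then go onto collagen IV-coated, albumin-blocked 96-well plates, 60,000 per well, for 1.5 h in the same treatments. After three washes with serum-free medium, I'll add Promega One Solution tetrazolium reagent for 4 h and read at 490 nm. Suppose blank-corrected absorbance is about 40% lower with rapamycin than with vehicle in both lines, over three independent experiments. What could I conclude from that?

I start with what the tetrazolium method relies on. It was developed to count living cultured cells, and it assumes that each cell reduces about the same amount of dye in the groups compared. Rh30 and HeLa are suitable material, but rapamycin affects metabolism, so I wonder whether equal numbers of attached cells could simply give less colour.

To explain the whole result, reduction per cell would have to fall by about 40%. These cells see rapamycin for 3.5 h before washing, and its action will persist through the 4 h of colour development. That is still short for the changes in cell size and number that produce large tetrazolium losses over days, and serum starvation has already lowered mTORC1 activity in both groups. A modest metabolic contribution is plausible, but 40% in both lines seems unlikely.

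I also wonder whether starved, trypsinized cells might die during the wait and wash away. Vehicle cells undergo the same handling, however, and rapamycin is mainly cytostatic. It can promote death in serum-starved Rh30 cells over much longer exposures, but killing two fifths of both lines within hours is improbable.

Finally, the method assumes a linear response, and 60,000 cells developed for 4 h could approach its upper limit. That would compress a real difference, so it would not explain this decrease.

I would conclude that short rapamycin treatment reduces wash-resistant adhesion of both lines to collagen IV-coated wells under these conditions, with 40% as an approximate effect size. Unwashed wells given the same treatments would let me correct that figure for any change in signal per cell. The result is consistent with a role for mTOR in adhesion, although it does not identify the downstream mechanism or show that the effect is specific to collagen IV.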